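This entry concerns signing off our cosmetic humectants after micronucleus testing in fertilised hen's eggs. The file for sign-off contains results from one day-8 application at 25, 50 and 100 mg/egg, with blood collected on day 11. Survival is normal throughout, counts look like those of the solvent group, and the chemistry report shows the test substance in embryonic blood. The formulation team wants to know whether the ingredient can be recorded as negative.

We normally accept the day-8 result. Its weakness is that a compound strongly toxic below 1 mg/egg may kill embryos before inducing micronuclei, which calls for new range-finding and a single day-9 dose. These embryos survive 100 mg/egg, so that weakness does not apply. Sign off as usual.

1. Record that the top dose reached the assay ceiling, since this explains why nothing higher was tested.
2. Attach the blood analysis. Without toxicity or micronuclei, a negative requires analytical proof of exposure, and the polychromatic to normochromatic erythrocyte ratio is too insensitive.
3. Average √x + √(x+1) for each group, where x is an egg's count, because this stabilises the variance.
4. Verify that the run worked. The solvent mean may be at most two standard deviations above its historical mean, and the positive control at most two below its own.
5. Look for treated means over four standard deviations above the historical solvent mean, or a one-sided umbrella Williams P < 0.05, because inspection can miss increases. If neither occurs, record a negative.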